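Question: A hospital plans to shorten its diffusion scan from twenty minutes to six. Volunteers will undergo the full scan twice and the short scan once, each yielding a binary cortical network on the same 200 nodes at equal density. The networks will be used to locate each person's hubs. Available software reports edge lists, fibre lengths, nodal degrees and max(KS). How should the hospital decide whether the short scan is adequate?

Model answer: The intended use depends on the identity of particular nodes, whereas the ready-made comparison score uses only distributions. A test that ignores identity weighs errors by how much they disturb overall statistics, which need not reflect how much they harm the application.

Suppose that the short scan preserves local fibres but sends long ones to the wrong endpoints. Its distributions of degree, clustering, betweenness and length could change little. The hospital would then approve a scan that misidentifies hubs.

This is a real weakness of max(KS) in human connectomes. With length held similar, relocating short edges costs more than relocating long ones, probably because more triangles are lost. Hub identity shows the opposite sensitivity. Since a low score chiefly indicates short-range agreement, distant connections must be assessed separately.

The hospital should treat one full scan as the reference and divide edges at roughly 30 and 90 mm. In each band it should calculate recovery, meaning shared edges over reference edges, and the fraction of short-scan edges absent from the reference. It should also calculate degree rank correlation. The same measures between the two full scans show what repeatability is attainable. The short scan should be accepted only if its long-edge recovery and degree correlation come within a previously agreed margin of those values.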